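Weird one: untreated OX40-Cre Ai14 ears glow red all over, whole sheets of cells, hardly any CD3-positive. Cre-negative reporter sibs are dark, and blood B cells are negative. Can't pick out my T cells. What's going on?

Those sheets are most likely keratinocytes that have recombined the reporter. OX40-Cre recombines extensively in healthy epidermis and hair follicles, and Ai14 is sensitive enough that brief Cre expression permanently labels a progenitor and its descendants. Dark siblings argue against autofluorescence or reporter leak, and negative B cells rule out whole-body germline recombination.

1. Confirm it by staining a lightly fixed ear cryosection for keratin 14 and CD45. I'd expect red, keratin-positive, CD45-negative epidermis and follicles. Alternatively, run trypsinised epidermis by flow with EpCAM and CD45. If the red cells lie deeper, try PDGFR alpha and CD31. OX40 staining won't settle it, since recombined skin can be negative.
2. To see T cells in these mice, use far-red CD3 or CD4 staining and confocal sections, or peel off the epidermis and image the dermis, although follicles may remain. Bright dendritic CD3 cells in the epidermis are normally resident gamma delta cells. For flow, gate on CD45 and TCR beta before tdTomato.
3. For live imaging, transfer reporter T cells into nonfluorescent hosts, or make marrow chimeras in wild-type recipients and wait 8 to 12 weeks. Both leave the epithelium dark.

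If you also use this Cre with floxed genes, check for deletion in sorted keratinocytes before attributing any skin phenotype to T cells. Ai14 recombines more readily than many alleles, so each needs its own test.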